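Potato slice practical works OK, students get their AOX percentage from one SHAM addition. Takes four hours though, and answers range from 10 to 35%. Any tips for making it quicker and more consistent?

The biggest gain is to prepare the tissue yourself the day before. Fresh potato slices have little AOX capacity and develop it as they age, so differences in tuber, thickness and time since cutting all add scatter.

- Cut discs about 1 mm thick from one variety with a cork borer and mandoline. Rinse, pool and age them for about 24 hours at room temperature in aerated 0.1 mM calcium sulphate, changing it a few times to limit bacteria.
- Have the electrodes calibrated and the buffer aerated at 25°C before students arrive.
- Give everyone the same number of discs, enough to lower oxygen by about 2% a minute. Weighing is unnecessary because each sample is its own control.
- Make one SHAM stock in DMSO and test it beforehand, trying final concentrations of 2 to 5 mM with solvent at 1% or less. Use the lowest dose that gives the full effect.
- Fix the timings, for example five minutes of baseline, ten for SHAM to penetrate and five for the second slope. Keep stirring constant and reaerate before the second reading, since low oxygen slows slices and looks like inhibition.

That should fit two runs and a solvent control into about two hours. If overnight preparation is awkward, get students to cut and pool the discs in a short session the previous day.

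Expect some spread to remain. With a true inhibition of 20%, errors of 5% in each slope can give roughly 12 to 28%, so pool the class results.

I'd also have students call the result SHAM-sensitive respiration, since electrons can shift to the cytochrome pathway when AOX is blocked. If you want to show AOX capacity, a demonstrator run with cyanide followed by SHAM usually gives a larger, clearer effect.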